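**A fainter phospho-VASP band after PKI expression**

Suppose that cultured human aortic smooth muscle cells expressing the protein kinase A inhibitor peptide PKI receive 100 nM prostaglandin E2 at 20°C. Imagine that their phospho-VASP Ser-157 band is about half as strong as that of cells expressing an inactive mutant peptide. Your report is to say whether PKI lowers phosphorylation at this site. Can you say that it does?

Yes, subject to ordinary blot quantification. Trouble arises when a band is used to forecast something downstream. In these cells, for example, Rp-8-CPT-cAMPS diminishes substrate phosphorylation even though prostaglandin E2 can still suppress histamine-evoked Ca2+ signals to its normal maximum. Your question concerns the phosphorylation itself, which is exactly what the antibody measures.

1. Use an exposure within the detector's linear range, so that signal is proportional to the amount of phosphoprotein.
2. Divide phospho-VASP by total VASP for each sample, to allow for differences in loading or abundance.
3. Include unstimulated samples for both peptides, to distinguish basal from evoked phosphorylation.
4. Compare PKI with the inactive mutant across independent cultures, keeping stimulation times identical.

A drop of around half is what you should expect from successfully delivered PKI at this agonist dose, so the remaining band does not signal a fault. You need no Ca2+ assay or functional concentration curve. Report the normalized decrease as showing that PKI lowers VASP Ser-157 phosphorylation.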